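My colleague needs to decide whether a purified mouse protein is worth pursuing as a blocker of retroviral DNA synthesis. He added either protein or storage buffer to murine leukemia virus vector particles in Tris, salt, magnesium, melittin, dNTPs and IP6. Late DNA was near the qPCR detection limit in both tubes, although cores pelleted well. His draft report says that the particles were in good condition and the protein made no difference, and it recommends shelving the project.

The recommendation is premature, because the control made almost nothing for the protein to block. The likely cause is the lack of ribonucleotides, which these permeabilized particles need at millimolar levels. A good pellet offers no reassurance: cores can be well stabilized by GTP, UTP or abundant IP6 and still copy their RNA poorly.

He should first establish a working baseline by supplying 6.7 mM neutralized ATP or CTP. The remaining conditions should be 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 6.25 µg/mL melittin, 40 µM IP6 and dATP/dCTP/dGTP/dTTP at 52/60/46/80 µM. After DNase treatment and inactivation, the particles need 10 hours in this mix at 37 °C, followed by DNA purification.

Late DNA should then stand well above controls that lack the ribonucleotide or contain AZT triphosphate. That check matters because the dependence has not been established across buffers. Once it passes, he can repeat the protein comparison and base the project's future on the ratio of late copies with and without protein.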